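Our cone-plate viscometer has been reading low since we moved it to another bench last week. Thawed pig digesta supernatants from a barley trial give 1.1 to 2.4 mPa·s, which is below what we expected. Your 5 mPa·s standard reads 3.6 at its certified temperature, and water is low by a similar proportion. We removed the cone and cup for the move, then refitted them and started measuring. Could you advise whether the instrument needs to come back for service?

It probably doesn't need a service. The likeliest cause is too wide a gap after refitting, which would make both water and the standard read low.

- Level the instrument, seat the cone and cup fully, and let them reach measuring temperature. Then reset the gap as the manual describes and zero it.
- Confirm that the selected cone code and sample volume match your cone.
- Rerun the standard at its certified temperature, at two speeds giving 10 to 100% torque. It should read 5 mPa·s within the combined instrument and standard tolerance.

If fresh standard still reads low, the zero won't settle or the cone wobbles, contact us to arrange service, as the suspension may be damaged. Once it passes, remeasure the digesta rather than rescaling the old readings.

The digesta may still read low, because freezing can mask barley beta-glucan viscosity. If so, measure supernatants, including controls, before and after heating (sealed, 80°C for 10 minutes, then cooled). Report both, as heated values may differ from fresh ones.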